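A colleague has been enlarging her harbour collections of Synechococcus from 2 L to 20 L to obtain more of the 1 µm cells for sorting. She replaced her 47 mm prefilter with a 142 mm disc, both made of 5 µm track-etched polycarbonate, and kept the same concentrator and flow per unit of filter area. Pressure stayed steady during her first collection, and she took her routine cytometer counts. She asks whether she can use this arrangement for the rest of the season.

Her arrangement is sound, and she can carry on with it.

Scaling up a prefilter causes trouble when a membrane is exchanged for a fibrous cartridge. Small cells can then be held within the thickness of the material, even when its rating is twenty times their diameter. In that situation it makes sense to begin much coarser, at around 35 µm in pleated polypropylene, and select a product by measuring recovery.

Here, both discs are track-etched polycarbonate with the same pore size. The cells still cross a thin sheet through discrete 5 µm holes, and there is no bed of fibres to catch them. The larger disc has about nine times the area for ten times the water, so its loading is much the same, and the steady pressure gives no sign of clogging.

She has no reason to screen cartridges or raise the rating, which would only send more unwanted plankton to the sorter. She should fit a fresh disc for each sample, keep her normal pressure and count records, and concentrate and sort as before.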